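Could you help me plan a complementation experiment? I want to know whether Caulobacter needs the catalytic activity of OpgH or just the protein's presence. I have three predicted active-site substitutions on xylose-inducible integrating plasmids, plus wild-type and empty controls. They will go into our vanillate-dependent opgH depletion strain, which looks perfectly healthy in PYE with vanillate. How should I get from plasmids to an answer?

Make all five derivatives in M2G minimal medium with 0.5 mM vanillate. Your recipient's health in PYE does not mean it can be transformed and selected there. Even the controls could fail, and missing colonies could be mistaken for allele toxicity. PYE's low osmolarity may be responsible, although the mechanism has not been established.

1. Grow, recover, select and restreak at 30°C in M2G with vanillate, adding antibiotic for selection. Leave out xylose so the test alleles stay uninduced.
2. Wait three to five days for colonies, and verify each integration. If a construct gives nothing, check the medium and inducer before scaling up.
3. Wash the verified strains and spot dilutions on vanillate alone, xylose alone and neither. PYE is acceptable at this stage.
4. Confirm that everything grows on vanillate, and that the wild-type allele rescues on xylose while the empty vector does not.
5. Check variant protein levels by immunoblot. A stable variant that cannot rescue supports a requirement for catalysis, whereas a strain you never recovered tells you nothing about it.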